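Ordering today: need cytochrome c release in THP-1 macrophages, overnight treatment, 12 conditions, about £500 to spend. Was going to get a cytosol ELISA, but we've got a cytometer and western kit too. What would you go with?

I'd skip the ELISA and use the cytometer to measure how much cytochrome c the cells retain. After an overnight treatment, released protein may have degraded, leaked away or possibly been shed in microvesicles, so a cytosol ELISA can underestimate release, and 12 conditions with repeats would soon use up the plate.

Order Alexa Fluor 647 anti-cytochrome c (clone 6H2.B4), digitonin and a fixable viability dye, plus Accutase and saponin if you lack them. That should come to around your budget.

- Lift about 200,000 cells per condition with Accutase, pool them with the floaters and stain for viability.
- Permeabilise for five minutes on ice, starting at 50 µg/mL digitonin in PBS with 100 mM KCl. Titrate first to find the lowest dose that makes about 95% of cells trypan blue positive.
- Wash, fix in 4% formaldehyde for 20 minutes and stain overnight at 4°C in saponin and BSA.
- Report the percentage of cytochrome c-low cells, gating against vehicle and a positive control such as 1 µM staurosporine for four to six hours.

If your treatment is strongly apoptotic, 10 to 20 µM Q-VD-OPh preserves the cells without blocking intrinsic release. Should they lift badly, make digitonin extracts on the plate and blot both cytosol and remaining cells, though that needs a western antibody such as 7H8.2C12. In that case, compare conditions by loss from the remaining cells relative to vehicle, normalised to a mitochondrial marker such as VDAC.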